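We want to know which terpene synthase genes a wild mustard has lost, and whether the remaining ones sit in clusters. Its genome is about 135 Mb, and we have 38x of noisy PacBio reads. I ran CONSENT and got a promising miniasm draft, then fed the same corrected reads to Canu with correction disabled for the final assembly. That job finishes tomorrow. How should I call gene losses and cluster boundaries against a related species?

Restart Canu from the raw reads before calling anything. Using CONSENT in place of its correction can leave a genome like yours with NGA50 some ten to thirty times lower and about a third of its sequence absent. Missing sequence would look like gene loss, and contig breaks would split clusters. A promising miniasm draft offers no protection against this.

Also assemble the raw reads with miniasm and polish them, since early correction sometimes fragments miniasm's output as well.

Evidence for the collapse is limited, so judge all the candidates on your full dataset. A small or simulated test could favor the wrong pipeline. Compare total length and length in contigs over 50 kb with 135 Mb, and assess NGA50 and misassemblies if your reference is close enough. Check base accuracy, because leftover indels can mimic pseudogenes. Either assembler may come out ahead.

Then annotate the best assembly. Accept a loss only where one contig spans both flanking genes and raw reads support the absence. Treat clusters that reach a contig end as incomplete.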